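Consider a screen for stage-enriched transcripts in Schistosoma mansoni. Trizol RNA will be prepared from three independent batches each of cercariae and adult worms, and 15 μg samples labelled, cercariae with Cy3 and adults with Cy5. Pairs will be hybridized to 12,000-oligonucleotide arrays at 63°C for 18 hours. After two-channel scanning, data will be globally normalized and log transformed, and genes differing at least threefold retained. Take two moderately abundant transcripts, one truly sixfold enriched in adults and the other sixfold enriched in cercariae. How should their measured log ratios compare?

Each spot reports fluorescence from the labelled material bound to it, so your ratio reflects transcript abundance multiplied by the relative incorporation and detection efficiency of the dyes. Because adults always receive Cy5, any dye preference is confounded with stage and will recur in all three batches.

The overall difference in dye brightness is largely removed by global normalization. What remains is sequence-specific and intensity-dependent bias. A transcript with no stage difference would show this residual alone, typically within roughly a few tenths of a log2 unit of zero at moderate intensity. Your sixfold differences correspond to 2.58 units and the threefold cutoff to 1.58, so bias would need to reach a full twofold, in the unfavourable direction, to hide either transcript. That can happen at occasional probes, particularly faint ones, but is unlikely for these two.

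Background and cross-hybridization can also add signal to the weaker channel and pull ratios towards zero. This acts on both directions of enrichment, and moderately abundant transcripts should be reasonably clear of both background and saturation. The compression may use up some of your margin, but is unlikely to halve the ratios.

You should therefore expect log ratios of opposite sign and approximately equal size. Expressed as log2(Cy5/Cy3), the adult-enriched transcript should be near +2.6 and the cercaria-enriched one near −2.6, probably compressed to roughly 2–2.5 in magnitude. Both should pass your threefold filter. A dye swap would help with borderline genes, but its absence should not change the outcome for this pair.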